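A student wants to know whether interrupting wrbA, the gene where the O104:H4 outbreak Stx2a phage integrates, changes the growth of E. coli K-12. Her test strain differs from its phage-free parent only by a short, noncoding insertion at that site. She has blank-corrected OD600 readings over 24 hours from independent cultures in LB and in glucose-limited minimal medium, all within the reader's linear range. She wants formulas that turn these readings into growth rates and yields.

OD is approximately proportional to biomass X, which changes through growth and lysis: dX/dt = (μ − k)X, where μ and k are the respective specific rates.

The loss term matters when K-12 carries the outbreak prophage or a close relative. Such lysogens can grow normally in LB, then fall to roughly 10-30% of the parent's final OD, apparently through spontaneous induction. Interpreting their yields requires full curves and phage-to-chromosome ratios. This student's strain, however, has only a noncoding insertion at the integration site. That prophage is absent, so she can use the usual approximation, k = 0, without phage qPCR.

During exponential growth, integration gives ln OD(t) = ln OD(0) + μt. She should fit that straight portion and calculate the doubling time as ln(2)/μ.

With negligible loss, biomass accumulates until the limiting nutrient runs out. Thus X(final) − X(initial) = YS, where S is the nutrient consumed and Y is the yield per unit. For equal S, relative yield is the test strain's OD gain divided by the parent's. In LB, that ratio describes overall yield on mixed nutrients. She should report both measures for each medium, with uncertainty across independent cultures.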